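Whatever you attach to a molecule becomes part of what its partners encounter, and can spoil a contact that used to work. The enzyme ProcM, for instance, closes rings in peptides, but can fail when the peptide carries a FLAG detection tag, possibly because FLAG is densely charged. Switching to the more neutral HA tag can restore ring closure, so the enzyme was never at fault.

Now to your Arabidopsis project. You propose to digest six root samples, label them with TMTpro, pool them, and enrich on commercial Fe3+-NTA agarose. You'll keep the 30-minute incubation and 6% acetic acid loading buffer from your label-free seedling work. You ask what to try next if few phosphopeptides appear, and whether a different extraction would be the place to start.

I would look first at the tag, which your binding conditions were never tuned for. Your beads are in ProcM's position, and TMTpro is in FLAG's. Poor capture could send you reworking a perfectly good extraction. Unlike the enzymologist, though, you need your tag, so adjust the conditions.

Human phosphopeptides bearing six-plex TMT tend to escape silica Fe3+-NTA tips in 6% acetic acid, and 0.5% improves recovery. For your tag and resin, that remains a suspicion. Split a labelled pool, loading half as usual and half in aqueous 0.5% acetic acid, near pH 3. Desalt and re-enrich both flow-throughs mildly. If I'm right, the mild load should give larger precursor areas and leave less behind.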